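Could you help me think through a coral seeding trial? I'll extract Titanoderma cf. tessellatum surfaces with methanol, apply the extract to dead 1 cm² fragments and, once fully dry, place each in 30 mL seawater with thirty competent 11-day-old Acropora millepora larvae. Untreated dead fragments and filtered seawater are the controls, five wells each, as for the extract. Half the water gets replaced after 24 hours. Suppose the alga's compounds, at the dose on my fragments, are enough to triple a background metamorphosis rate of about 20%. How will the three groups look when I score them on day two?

Let's follow one larva into the well. At eleven days it is competent and probing surfaces, so we expect it to encounter the fragment within hours. Could it meet methanol there and respond to that instead? We would need a biologically active amount in 30 mL, but methanol is volatile and the fragment is fully dry. Even a retained microlitre would give only about 0.003%, far too little to plausibly explain a tripling. A methanol-only fragment would document this, but it should behave like an untreated one.

Our larva then detects the algal cue, attaches and flattens, typically within a day. Does the water change take its signal away? We may halve any dissolved cue, but most responders have already committed, and dilution won't reverse their metamorphosis. Provided we pipette gently and leave the swimmers behind, we should find them as primary polyps on day two.

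So we expect roughly 60% metamorphosis with extract, or 18 of 30 larvae, against roughly 20%, or 6 of 30, with untreated dead fragments. Filtered seawater should sit at or below that background, possibly near zero because it offers no settlement substrate. Counting polyps on both fragments and well surfaces, we should see the extract group clearly ahead.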